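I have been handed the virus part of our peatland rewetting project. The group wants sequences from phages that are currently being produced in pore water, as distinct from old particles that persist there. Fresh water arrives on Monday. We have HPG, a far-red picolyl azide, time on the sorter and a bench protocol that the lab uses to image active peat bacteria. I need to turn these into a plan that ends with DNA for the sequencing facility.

My first problem is whether the sorter will see anything. A phage offers few labeling sites and lies near the detection limit, so the half-hour click that lights up bacteria could leave it indistinguishable from noise.

I will therefore start with a long reaction, with oxygen excluded and hardly any dye. That combination can raise brightness while lowering background, and still leave amplifiable DNA. Argon keeps the copper in its catalytic state. Scarce dye probably reduces nonspecific binding, although the reason background falls is unsettled.

On Monday I will set up bottles with 10 µM HPG and bottles with none, borrowing five days from coastal practice. Afterward I will concentrate the particles on 100 kDa filters and rinse three times with PBS filtered at 0.02 µm.

All solutions get bubbled with argon. Each freshly mixed reaction, about 250 µL, will contain 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. The tubes stay closed, nearly full and dark for six hours at room temperature.

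Next I will remove the reagents on 100 kDa filters, add SYBR Gold and hold everything at 4 °C, sorting within 12 hours. My gate on AF647 versus side scatter comes from the no-HPG sample clicked just as long, which will also reveal chlorophyll. Collected particles go through liquid nitrogen freezing, alkaline lysis and multiple displacement amplification.

The support for these conditions is limited and comes from seawater. I will split labeled and control peat concentrates between 30 minutes and six hours, keep instrument settings fixed, and accept the quick version only if its separation is adequate. I will also look for both stains microscopically and compare viral contigs at matched particle numbers and depth. The group should know that we may miss RNA viruses and genomes under 10 kb.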